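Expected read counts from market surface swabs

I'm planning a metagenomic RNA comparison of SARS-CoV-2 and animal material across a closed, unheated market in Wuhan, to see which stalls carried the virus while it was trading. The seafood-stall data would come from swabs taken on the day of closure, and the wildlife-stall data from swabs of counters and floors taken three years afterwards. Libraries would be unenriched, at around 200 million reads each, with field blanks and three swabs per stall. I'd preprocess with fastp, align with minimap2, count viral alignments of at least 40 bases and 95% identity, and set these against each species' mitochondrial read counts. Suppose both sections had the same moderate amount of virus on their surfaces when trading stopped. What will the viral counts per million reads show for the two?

Let's follow the RNA from equal deposits. At the seafood stalls, we swab it within hours or days. We lose some on the surface and in extraction, and bacterial RNA takes most reads, but 200 million should leave us a small viral signal.

At the wildlife stalls, it first sits through three years of humid summers. Envelopes fail, nucleases and hydrolysis cut the RNA, and microbes consume the pieces, with nothing replenishing the virus. Could enough survive? Even a generous, rough half-life of two months leaves only a few millionths. Short remnants then drop out in library cleanup or miss our 40-base cutoff, while environmental microbes keep supplying fresh RNA to the denominator.

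Can mitochondrial counts correct this? Animal material decays at its own rate, sheltered in hair or dried tissue, and rodents may add more. Dividing by it cannot recover lost viral reads.

So we expect low but detectable counts per million at the seafood stalls, and zero or blank-level counts at the wildlife stalls, despite equal starting amounts. That contrast would reflect sampling date and could not show that wildlife stalls were free of virus. We need archived swabs or sequence data collected from both sections around closure, because deeper sequencing or enrichment won't restore the comparison.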